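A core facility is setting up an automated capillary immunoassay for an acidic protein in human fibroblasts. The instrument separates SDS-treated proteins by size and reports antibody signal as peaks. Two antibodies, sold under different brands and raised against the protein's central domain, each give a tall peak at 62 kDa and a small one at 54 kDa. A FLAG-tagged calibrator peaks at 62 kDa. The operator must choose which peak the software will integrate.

**1. Why is the evidence for the tall peak insufficient?**

Central-domain immunogens may overlap, allowing both brands to share a cross-reaction, and an abundant off-target can produce the tallest peak. The calibrator's tag may delay migration more than its mass would suggest. These effects can coincide at 62 kDa while the real protein sits at 54 kDa.

**2. What should the operator run next?**

The decisive comparison is parental against knockout or knockdown fibroblasts, at equal protein concentration and with depletion independently confirmed. Both samples need testing with each antibody, including a new one directed outside the central domain. Lysates from tagged, untagged and empty-vector transfections belong in the same run. Each peak is judged individually and accepted only if it shrinks with depletion, is seen through unrelated regions and agrees with the untagged product.

**3. Could the operator simply subtract a few kilodaltons for the tag?**

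No. Evidence on the size of such shifts is thin, and mobility depends on the protein and separation system. Comparing tagged and untagged forms in these capillaries reveals the actual shift.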